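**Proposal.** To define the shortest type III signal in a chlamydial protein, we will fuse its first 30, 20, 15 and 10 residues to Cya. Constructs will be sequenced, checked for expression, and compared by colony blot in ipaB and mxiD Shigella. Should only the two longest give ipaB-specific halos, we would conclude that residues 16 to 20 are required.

**Review.** This places a functional boundary where a readout disappears. Unless the readout captures every active sample, activity may continue past that point. Expressed fusions can be secreted without producing halos, an effect that remains unexplained. Your shorter constructs might therefore still work, in which case you would overestimate the minimum length and call dispensable residues essential.

Please assay every halo-negative truncation in exponential liquid cultures of both strains. Immunoblot pellets and approximately 25-fold concentrated supernatants for Cya, verifying retention of cAMP receptor protein and export of IpaD by ipaB.

Because truncation may alter abundance, report the secreted fraction, corrected for loading, beside the 30-residue fusion and a non-secreted control. Count a truncation as active if ipaB alone releases a clear share, and as inactive if it is expressed but unreleased, or yields only a trace despite very high expression.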